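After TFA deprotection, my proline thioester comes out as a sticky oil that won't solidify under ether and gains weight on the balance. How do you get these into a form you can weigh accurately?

I'd stop trying to weigh it and use a stock solution. These TFA salts are often hygroscopic and retain excess acid, so the mass overstates what you have.

Coevaporate three times with toluene, dry under high vacuum overnight, and dissolve in dry DMSO or acetonitrile, or in water at pH 3–4 for prompt use. Measure the concentration by proton NMR on an aliquot against weighed maleic acid, with a 30–60 second relaxation delay. Store single-use portions at −80 °C.

If you need a solid, try these in order on a small sample:

1. Make the hydrochloride. Add about five equivalents of HCl in dry ether or dioxane to a cold dichloromethane solution, evaporate, and repeat twice. Triturate with cold, dry ether, and check for remaining TFA by fluorine NMR. Next time, deprotect directly with 4 M HCl in dioxane.
2. Make the tosylate, which often crystallises better. Add one equivalent of toluenesulfonic acid, coevaporate with toluene, and precipitate from a little acetonitrile with ether.
3. Freeze-dry from cold 10 mM HCl in tared vials, then cap under nitrogen and weigh closed.

Collect any solid by centrifuging, since drawing damp air through a filter can turn it back into gum. Keep it as a salt until the reaction starts, because the free amine can attack the thioester.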